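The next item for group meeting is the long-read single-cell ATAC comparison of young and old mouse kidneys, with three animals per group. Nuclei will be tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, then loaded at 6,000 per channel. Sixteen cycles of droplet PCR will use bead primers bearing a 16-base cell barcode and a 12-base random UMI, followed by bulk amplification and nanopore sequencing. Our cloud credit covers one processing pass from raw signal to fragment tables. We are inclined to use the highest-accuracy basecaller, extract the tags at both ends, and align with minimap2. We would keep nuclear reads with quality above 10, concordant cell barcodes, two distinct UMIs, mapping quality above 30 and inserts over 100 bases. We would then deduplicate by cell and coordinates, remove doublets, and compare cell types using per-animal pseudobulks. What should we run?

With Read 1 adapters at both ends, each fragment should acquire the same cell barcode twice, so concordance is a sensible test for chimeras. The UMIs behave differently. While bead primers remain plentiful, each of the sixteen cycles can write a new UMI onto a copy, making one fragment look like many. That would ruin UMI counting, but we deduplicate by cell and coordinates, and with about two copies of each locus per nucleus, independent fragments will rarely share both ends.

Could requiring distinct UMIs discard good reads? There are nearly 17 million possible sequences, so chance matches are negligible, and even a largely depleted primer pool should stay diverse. Those odds only cover independent draws, though, so we should also ask whether one tag could be copied from the other. Each strand carries Read 1 near one end and its complement at the other. If these pair, an untagged 3′ end sits ready for the polymerase to extend it over the strand's own UMI and barcode. Only the tag gets copied, and the insert remains a valid record of accessible chromatin. Because the two ends are tethered together, this could compete well with fresh priming. The design doesn't tell us the exact proportion, but matching UMIs could be common among perfectly good reads.

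We have no reason to take that loss when our deduplication ignores UMIs anyway. Let's remove the distinct-UMI rule and retain reads whether their UMIs match or differ. We'll run the best basecaller, tag extraction, minimap2 and the remaining filters, saving both UMIs for local inspection. Then we'll deduplicate by cell and coordinates, remove doublets and compare per-animal pseudobulks.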